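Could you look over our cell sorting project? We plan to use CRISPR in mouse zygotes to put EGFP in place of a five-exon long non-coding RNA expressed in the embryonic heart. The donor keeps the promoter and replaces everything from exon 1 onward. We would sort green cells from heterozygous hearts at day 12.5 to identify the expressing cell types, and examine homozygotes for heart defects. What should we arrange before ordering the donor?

Order two donors, because your best null may be a poor reporter. At Hotair, near-complete replacement with lacZ gives the mutant phenotype without reporting expression, whereas an exon 2 replacement reports faithfully. That is a single locus with an unproven mechanism, but EGFP depends just as much on the edited gene producing a usable message.

1. Keep your present design for complete ablation.
2. For sorting, preserve exon 1 and intron 1, and replace from exon 2. Supply EGFP with a start codon and Kozak consensus in both donors.
3. Before booking sequencing, analyze hearts from about five heterozygotes per allele on the cytometer. Include wild-type littermates and an established EGFP line, and allow for finding no green population.
4. Compare fluorescence in heart sections with in situ hybridization in wild types of the same age. If the RNA is there and the control fluoresces, a dark heart points to the allele. Sort only from a line that matches the RNA.
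5. Compare homozygotes of both lines, since the RNA retained in the exon 2 allele might still function.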